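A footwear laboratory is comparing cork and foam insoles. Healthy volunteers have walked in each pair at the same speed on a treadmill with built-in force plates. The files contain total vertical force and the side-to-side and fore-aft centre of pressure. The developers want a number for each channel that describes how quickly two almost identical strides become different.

Consider two nearby states from different cycles of a delay-embedded signal. If their separation grows roughly as d(t) = d(0)exp(λt), the mean natural log separation follows y(t) = y(0) + λt, with t in strides.

Walking is bounded, however, so separation eventually saturates. A fitted slope therefore depends on where its window sits relative to that bend.

Nothing in this argument ties the bend to waveform period. Vertical force and fore-aft centre of pressure both repeat every step, yet force bends at about 0.5–0.75 stride, side-to-side pressure position at 1.5–2 strides, and fore-aft position later still. These are approximate observations from healthy adults. A shared step or stride window thus measures a different phase in each channel.

What the curves do share is a starting level and a ceiling. Define R = max(y) − y(0), locate the first crossings of y(0) + 0.1R and y(0) + 0.9R, and regress y on t between them to estimate λ. Changing units only adds a constant to y, leaving these times unchanged.

This assumes that the rapid rise provides most of R, so check each insole's fits by eye.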